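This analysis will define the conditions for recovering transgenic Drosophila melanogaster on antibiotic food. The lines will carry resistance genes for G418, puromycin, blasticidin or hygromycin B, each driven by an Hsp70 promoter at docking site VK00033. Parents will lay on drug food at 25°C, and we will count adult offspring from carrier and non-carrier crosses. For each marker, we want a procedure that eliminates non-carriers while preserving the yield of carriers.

The hygromycin crosses will be heat shocked by default. Homozygotes with hph in the Hsp70-CP6 cassette at VK00033 are not resistant enough for selection unless heated during development, whereas the other three markers work there unheated. A single procedure at 25°C could therefore kill the hph carriers we intend to recover. Insufficient basal enzyme is the likely explanation, but the analysis does not depend on it.

1. We will prepare matched carrier and non-carrier crosses, using the copy number intended for selection. Any hph heterozygotes will be assessed separately, since the established result concerns homozygotes.

2. Each genotype will receive solvent alone and several doses, because effective doses differ up to about twofold between backgrounds. The hygromycin B series will span at least 35 to 65 µg/mL, and the G418 series will bracket 350 µg/mL.

3. Hygromycin vials and their solvent controls will spend 24 hours at 25°C, then 30 minutes in a 37°C water bath, and then return to 25°C. They will be submerged only three-quarters to help the parents survive.

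4. Heating will be repeated every two days for a week. We will then remove the parents and rear the progeny for two more weeks. The other markers will stay at 25°C throughout.

5. Survival will be the adult count on drug divided by the count on solvent for the same genotype and heat treatment. This prevents deaths from heating alone being attributed to the drug.

6. The working dose will be the lowest that kills all non-carriers without appreciably reducing carrier survival.

7. Any new construct or insertion site will be tested both with and without heat, which identifies usable conditions without identifying a mechanism. We will adopt an unheated dose if one qualifies, and a heated dose otherwise. If neither qualifies, we will adjust the doses or change marker, with nptII and G418 as first choice.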